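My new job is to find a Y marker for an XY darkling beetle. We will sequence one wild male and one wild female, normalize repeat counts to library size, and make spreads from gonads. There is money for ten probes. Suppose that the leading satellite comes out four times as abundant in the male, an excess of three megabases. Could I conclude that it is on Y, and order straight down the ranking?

Unequal sequencing depth is the obvious objection, and normalization deals with it.

What bothers me is that I would be comparing two whole individuals and crediting the difference to the one component I care about. Individuals differ in other components too. A large gap argues against counting noise, but says nothing about where the gap comes from.

These beetles have different autosomes as well as different sex chromosomes, and an autosomal array can vary by megabases. So my supposed Y marker could be autosomal, and would still pass any filter on read count or absolute excess. Further down the list, I would be rejecting real Y blocks diluted by autosomal copies, along with families equally plentiful on X and Y but differently placed.

I can't assign that satellite to Y, then, or let the ratio choose all ten probes. Up to five will be biased families (male/female at least 2, no female reads, or below 0.75), starting with the most abundant in each direction. Rare, strongly male-biased ones stay on the list as possible Y-exclusive probes. The remainder I'll pick regardless of bias, covering both highly and moderately abundant tandem families. I'll save gonads from the sequenced pair, and map the probes in them and in several more beetles of each sex before calling anything Y-linked.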